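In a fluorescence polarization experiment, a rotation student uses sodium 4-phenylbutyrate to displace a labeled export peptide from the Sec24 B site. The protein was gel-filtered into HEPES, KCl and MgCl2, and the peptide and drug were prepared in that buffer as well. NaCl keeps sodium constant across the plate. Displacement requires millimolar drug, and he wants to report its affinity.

**1. When can a buffer make this drug look falsely weak?**

This can happen when it contains abundant acetate, which binds the B-site arginines that recognize the drug's carboxylate.

**2. Does that apply to this plate?**

It does not. The protein, assay buffer and balancing salt all use chloride, so no buffer change or acetate correction is needed.

**3. How should he proceed?**

He should fit the usual competition model, accounting for the protein and peptide concentrations and the peptide's affinity, and report the result. Millimolar binding is expected for this compound.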